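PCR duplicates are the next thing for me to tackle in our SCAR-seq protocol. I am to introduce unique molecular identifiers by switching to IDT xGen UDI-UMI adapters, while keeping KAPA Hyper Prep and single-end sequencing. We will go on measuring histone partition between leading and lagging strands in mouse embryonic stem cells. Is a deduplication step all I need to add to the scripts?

SCAR-seq reads come from nascent strands isolated after histone immunoprecipitation. Each maps forward (F) or reverse (R), and our score, (F − R)/(F + R), assumes that the read matches the captured strand. With the adapters I am introducing, libraries like ours appear to report its complement instead. Deduplication could work perfectly while leading and lagging were interchanged. The adapters are only a possible cause, so I should test the whole revised protocol.

My first library will be H4K20me2 from MCM2-2A mouse embryonic stem cells, which has a strong leading-strand bias. I'll run it through the updated scripts without touching the sign. Negative values left of initiation zones and positive values to the right mean that our formula can stay.

If I get the reflection of that, I'll first try a factor of −1, applied at one point only, and confirm that the expected shape comes back. Libraries from the old protocol won't inherit that factor. We will switch over as soon as this control has fixed the sign.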